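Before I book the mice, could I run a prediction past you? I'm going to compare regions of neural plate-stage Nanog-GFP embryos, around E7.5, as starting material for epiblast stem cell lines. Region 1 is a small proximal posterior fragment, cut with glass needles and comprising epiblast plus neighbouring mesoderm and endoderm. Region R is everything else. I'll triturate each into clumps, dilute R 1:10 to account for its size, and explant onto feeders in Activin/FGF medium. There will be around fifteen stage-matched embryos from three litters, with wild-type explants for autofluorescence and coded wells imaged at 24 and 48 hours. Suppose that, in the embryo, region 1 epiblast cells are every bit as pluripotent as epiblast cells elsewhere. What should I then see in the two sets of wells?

You should see GFP-positive, flat, EpiSC-like colonies emerging in both sets of wells by 48 hours. Region 1 may be brighter initially, because Nanog is concentrated in the proximal posterior epiblast at this stage, but pluripotent cells from R should switch it back on in Activin/FGF.

Could the accompanying mesoderm and endoderm push region 1 to differentiate? R carries those tissues too, and trituration and the surrounding medium dilute their signals, so I'd expect some differentiated outgrowth in both without losing the colonies. The 1:10 dilution only approximately matches epiblast input, so yields should be broadly comparable, and a modest difference in counts would still fit equal pluripotency.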